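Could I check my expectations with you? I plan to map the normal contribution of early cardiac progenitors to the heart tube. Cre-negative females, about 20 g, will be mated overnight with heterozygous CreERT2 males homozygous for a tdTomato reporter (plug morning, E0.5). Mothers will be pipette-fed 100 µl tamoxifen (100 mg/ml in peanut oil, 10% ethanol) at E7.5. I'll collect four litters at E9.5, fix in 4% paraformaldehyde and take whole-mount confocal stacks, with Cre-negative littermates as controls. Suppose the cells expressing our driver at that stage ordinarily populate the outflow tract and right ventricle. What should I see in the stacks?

You'll probably see delayed, malformed or dying embryos, so I wouldn't trust these stacks as a normal fate map. It's the dose that stops me: 100 µl at 100 mg/ml is 10 mg, or 500 mg/kg, several times the usual amount. That much tamoxifen during gastrulation is likely to disturb both the pregnancy and the embryos. Cre-positive survivors may have red cells in the outflow tract and right ventricle, but those hearts could be abnormal. Would the littermates help? They share the exposure, so they can't show you normal development. I'd pilot roughly 1–2 mg alongside vehicle-only litters. Then about half the embryos should show mosaic labelling in those two regions.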